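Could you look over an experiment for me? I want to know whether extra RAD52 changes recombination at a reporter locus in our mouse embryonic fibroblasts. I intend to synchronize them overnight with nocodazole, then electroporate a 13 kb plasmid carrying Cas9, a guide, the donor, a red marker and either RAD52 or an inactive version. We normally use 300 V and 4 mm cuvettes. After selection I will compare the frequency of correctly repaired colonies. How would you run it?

I would start at 250 V. There is a mouse embryonic fibroblast line in which your combination of overnight nocodazole, a large plasmid and 300 V in a 4 mm cuvette kills most of the cells. At 250 V after 15 hours of drug, about four in five or more survive, and transfection remains efficient. Your normal program could leave too few colonies to compare. Not every lab gets the same result, so build in a check.

1. Ethanol-wash each plasmid and dissolve it at 2 µg/µl. Use a single preparation throughout the check.
2. Treat one culture with 700 ng/ml nocodazole for 15 hours. Time this properly, because 18 hours reduces viability, and both 12 and 18 hours leave fewer survivors after selection.
3. Save the medium with its floating cells, detach the rest, and combine them. Wash the cells and count the live ones.
4. Make three samples with equal live counts, each in 250 µl of Opti-MEM with GlutaMAX with 20 µg of plasmid.
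5. Leave one unpulsed. In 4 mm cuvettes, give the others two 10 ms square pulses, 10 seconds apart, one sample at 300 V and the other at 250 V. Plate all three identically.
6. The next day, count the live cells and multiply by the fraction that are red to get the number of live transfected cells. Divide each pulsed sample's live count by the unpulsed count to get survival.

The number of live red cells is what decides the setting, since the percentage alone can look good in a nearly empty dish.

In the main experiment, give both constructs identical drug timing and pulses, and confirm repair by PCR across the junctions before comparing frequencies. Run both at 250 V if it produces more live red cells, and return to 300 V if it does not.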